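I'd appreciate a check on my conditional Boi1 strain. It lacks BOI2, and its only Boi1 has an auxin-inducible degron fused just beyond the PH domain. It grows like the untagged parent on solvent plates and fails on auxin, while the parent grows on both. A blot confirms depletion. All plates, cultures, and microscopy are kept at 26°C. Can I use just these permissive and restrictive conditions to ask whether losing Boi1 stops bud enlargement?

Yes, those two conditions will do. An intermediate temperature matters when heat is used to disable a lipid-binding protein, since warming may also raise PI(4,5)P2 and let a mutant that fails at 35°C grow at 37°C. Your cells stay at 26°C throughout, so heat-driven compensation cannot enter the comparison.

Split a growing culture between your established auxin dose and solvent, and do the same with the untagged parent. Once Boi1 is depleted, follow bud size over time and compare enlargement rates across the four groups, using several independent cultures.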